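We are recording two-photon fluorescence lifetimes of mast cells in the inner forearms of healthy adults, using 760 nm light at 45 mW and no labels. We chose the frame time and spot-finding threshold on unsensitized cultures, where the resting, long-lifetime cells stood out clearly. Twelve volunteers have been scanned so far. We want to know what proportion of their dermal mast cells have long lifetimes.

Those settings came from unsensitized cultures, whose brightness order reverses in skin. At fixed power, counts equal rate times exposure. If a long-lifetime dermal cell yields N = rt, a short-lifetime neighbor yields roughly 2.6rt. Any threshold between these values keeps only the neighbor, lowering your long-lifetime proportion. Therefore, solve for exposure using the dim group. Measure its counts in skin and set t = pilot time × required photons / pilot photons. Lower the threshold to admit these cells, then rescan some fields for longer. A rising long-lifetime proportion reveals missed cells.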